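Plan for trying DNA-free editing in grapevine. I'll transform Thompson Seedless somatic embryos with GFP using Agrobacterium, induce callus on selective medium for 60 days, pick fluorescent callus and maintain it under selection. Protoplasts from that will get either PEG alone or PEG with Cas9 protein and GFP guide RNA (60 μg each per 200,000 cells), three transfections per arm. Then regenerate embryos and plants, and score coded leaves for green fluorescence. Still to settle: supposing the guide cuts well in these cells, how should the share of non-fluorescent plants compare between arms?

Cas9 delivered as protein acts within the first few days and is then degraded, mostly before the protoplasts divide. Repair of the cut will often leave a frameshift in GFP. Since each embryo generally arises from one protoplast, a cell that loses all functional GFP should give a uniformly non-fluorescent plant, while cells that take up no complex or repair accurately should give fluorescent ones.

Could dark plants instead come from cells that escaped selection and never carried GFP? To obscure the comparison, those cells would have to supply a large share of the regenerants. That is unlikely after 60 days of selection, picking callus by fluorescence and continued selection afterwards. Both arms also draw on the same protoplast source, so any remaining escapes, along with spontaneous silencing, should contribute about equally to each. The PEG-only arm measures that background, and escapes would not produce a consistent excess in the Cas9 arm. The plan needs no change on this account.

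The size of the excess will depend on delivery and on how many active GFP copies must be disrupted, so good cutting alone does not fix a percentage. I'll record dark plants out of total plants for each of the three transfections per arm, counting each independent regenerant once and decoding only after scoring.

The share of non-fluorescent plants should be clearly higher with Cas9 and guide. PEG-only plants should be all or nearly all fluorescent, while the treated arm should give a mixture of fluorescent and fully dark plants, with the excess over the control attributable to GFP knockout.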